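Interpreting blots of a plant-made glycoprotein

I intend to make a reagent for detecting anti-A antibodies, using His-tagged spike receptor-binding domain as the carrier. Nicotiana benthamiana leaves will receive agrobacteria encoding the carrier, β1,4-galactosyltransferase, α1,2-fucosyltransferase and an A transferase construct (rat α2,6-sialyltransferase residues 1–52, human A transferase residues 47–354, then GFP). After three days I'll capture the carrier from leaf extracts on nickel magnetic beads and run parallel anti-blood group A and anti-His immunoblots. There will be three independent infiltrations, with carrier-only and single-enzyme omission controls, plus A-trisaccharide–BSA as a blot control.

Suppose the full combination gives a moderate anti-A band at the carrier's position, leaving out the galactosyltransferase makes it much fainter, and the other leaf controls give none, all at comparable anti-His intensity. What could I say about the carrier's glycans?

The A determinant is built in order: galactose is added, α1,2-fucose converts it to H, and the A transferase adds N-acetylgalactosamine. Losing the signal without either later enzyme, at equal carrier loading, fits that pathway and argues against antibody binding to the protein or native plant glycans. The faint band without β1,4-galactosyltransferase probably reflects the plant's own β1,3-galactosyltransferase supplying a little type 1 precursor.

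Could GFP or the rat targeting segment have disabled or misplaced the A transferase? That segment is a standard late-Golgi anchor in plants, and a band that depends on the construct shows that active enzyme met its substrate. Moderate intensity is no sign of impairment, since it also depends on antibody and exposure and does not measure the fraction of glycans converted.

You could say that at least some of the carrier's glycans bear blood group A, made by the introduced pathway and most likely mainly on type 2 (Galβ1,4GlcNAc) chains.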